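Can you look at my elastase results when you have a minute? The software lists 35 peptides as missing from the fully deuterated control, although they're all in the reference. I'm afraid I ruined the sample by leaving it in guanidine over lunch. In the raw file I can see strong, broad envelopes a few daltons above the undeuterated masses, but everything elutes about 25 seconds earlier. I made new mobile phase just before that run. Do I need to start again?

No, you probably don't need to start again. From your description, the peptides are there and the software is looking at the wrong time. Strong, broad envelopes above the undeuterated masses are what deuterated peptides look like, and a 25 second shift can put them outside the search window. The new mobile phase is the likely cause, since small differences in acid or acetonitrile move retention.

Pick five missing peptides across the gradient and confirm that their charge states, accurate masses and elution order fit the reference. Then realign that run, or widen its retention window to about 40 seconds either side, and reprocess. Inspect all 35 assignments, because wider windows can catch the wrong peak. If a few remain missing, check that the mass range allows full deuteration and assign them by hand.

Next, check the deuterium level. Count the residues in each peptide, leaving out the first two and any later prolines, and multiply by your D2O fraction. Retaining roughly 60 to 85% of that is normal, so a ten-residue peptide without proline in 90% D2O should gain about 4 to 6 Da. The control should also match or exceed your longest time point. If it falls short, check the new mobile phase is near pH 2.5 before trying a longer incubation.

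A lunch break in guanidine is an ordinary incubation for this control. Active elastase can digest itself while unfolding, but that would leave weak or absent peptides, and yours are strong.

If the assignments remain doubtful, inject your undeuterated reference with the new mobile phase, which should show the same shift. You only need to rerun the control if its deuteration is low or the solvent pH differs from the old batch, since that changes back exchange. Next time, make enough mobile phase for the whole series.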